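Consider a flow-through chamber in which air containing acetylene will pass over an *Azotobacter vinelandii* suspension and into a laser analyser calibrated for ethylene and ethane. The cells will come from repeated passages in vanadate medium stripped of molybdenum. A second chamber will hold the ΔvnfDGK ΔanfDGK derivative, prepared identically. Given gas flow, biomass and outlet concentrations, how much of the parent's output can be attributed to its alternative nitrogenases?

Each outlet concentration arises from background gas plus cellular production diluted by the flow. At steady state, for either product,

r = F × (C − C₀)/B,

where F is gas flow, C is outlet concentration, C₀ is the concentration from a cell-free chamber, and B is biomass.

Write the parent's rate as A + Np, where A comes from alternative enzymes and Np from NifDK. The mutant's rate is Nm, from its own NifDK. Therefore,

r(parent) − r(mutant) = A + Np − Nm.

The difference equals A only if Np equals Nm, and that cannot be assumed. After prolonged Mo starvation with vanadate, the parent has little NifDK, while the mutant accumulates plenty and makes ethylene about as fast. The difference can thus approach zero even when A is large. Switching to ethane does not help, because both strains make it at roughly 0.6% of their ethylene. NifDK might be taking up the vanadium cofactor, but the argument does not depend on that unproven explanation.

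It follows that Nm must be measured before the second chamber is treated as a reference.

1. Establish the genotypes by PCR, and probe derepressed cells for NifDK, VnfK and VnfG.
2. Treat nitrogen-free medium containing 1 µM vanadate and no molybdate with Mo-starved wild-type cells for an hour. For passaging medium, continue for another hour with 28 mM ammonium acetate. Centrifuge and filter into polypropylene.
3. Passage at least three times, wash, and derepress in the depleted nitrogen-free medium for 8 hours at 30°C from OD600 0.3. Measure cellular Mo by ICP-MS.
4. Confirm that the analyser can detect the expected ethane after dilution by the flow.
5. Determine r for both gases in both strains, with and without 1 µM Mo, including cell-free and ΔnifDK runs. In sealed vials, Mo gives mutant and parent about eightfold more ethylene and no detectable ethane. Check the sizes in your chamber.

If the depleted mutant is at background while the parent is active, use it as the negative reference. Otherwise, report each strain against the cell-free chamber, and assign no share to Vnf or Anf from these traces alone.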